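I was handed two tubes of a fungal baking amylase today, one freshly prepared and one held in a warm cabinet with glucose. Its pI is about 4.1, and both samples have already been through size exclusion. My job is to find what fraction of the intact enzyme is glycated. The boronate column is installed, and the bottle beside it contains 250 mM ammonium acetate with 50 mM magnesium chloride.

The bound peak arises when boronate catches attached sugars, but anything else that sticks gets counted too. With my acidic amylase, that bottle could encourage sticking and inflate the answer. I'll make magnesium-free 100 mM ammonium acetate, pH 8.6, then vary its strength with both tubes, keeping the lowest fresh-sample binding I can reproduce. I'll elute with 400 mM sorbitol, check that more adds nothing, and report bound over total area for each. These settings come from just one enzyme, so I'll check both fractions' intact masses for misplaced protein.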